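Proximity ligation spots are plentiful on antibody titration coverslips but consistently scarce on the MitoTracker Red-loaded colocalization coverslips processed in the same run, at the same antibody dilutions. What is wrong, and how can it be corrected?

The likeliest problem is the MitoTracker loading itself. The CM-H2XRos form can reduce PLA spot numbers even with green detection, though the cause is unclear. Count spots on dye-free coverslips, and load a parallel set only for localization, in single planes, and mitochondrial content. Loading at 25 to 50 nM for 15 to 20 minutes in warm medium, protected from light, may help, but check against dye-free counts.

Rule out two other causes:

- MitoTracker Red overlaps heavily with red and orange PLA fluorophores, so bright mitochondria can hide spots. If you use either kit, switch to green or far-red detection.
- Handling may differ for the loaded coverslips, such as serum-free incubation, different fixation or drying during extra washes. Match the titration protocol exactly.

First, reimage both existing sets at the titration settings, comparing z-stacks with z-stacks. A mitochondrial network in the PLA channel points to overlap, whereas a dark background with few spots means signal has really been lost.

Then run four coverslips from one plating: untreated with PLA, mock-loaded with PLA, dye with PLA, and dye alone. Loss after mock loading implicates handling, while loss only with dye, without bleed-through, implicates the dye itself.

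For count and location in the same cell, try a TOM20 antibody after amplification, directly conjugated or from a third species, and green-labelled if you keep a red kit. Check that it leaves counts unchanged.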